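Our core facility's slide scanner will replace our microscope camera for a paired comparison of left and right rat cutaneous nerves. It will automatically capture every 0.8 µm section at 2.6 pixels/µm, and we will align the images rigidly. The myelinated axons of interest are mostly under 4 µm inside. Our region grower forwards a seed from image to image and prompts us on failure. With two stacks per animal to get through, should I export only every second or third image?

Exporting a subset is the usual way to tame a big scan, but it assumes that each remaining image will be about as easy to trace as before. With axons this small, prompts become frequent enough to overtake the reduction in images. For a given length of nerve, expect roughly a third more at every second section and approaching half more at every third.

If, as seems likely, the trouble comes from profiles shifting or reshaping across the gap until seeds miss them, changing the camera does nothing to remove it. Your tissue, pixel scale and alignment are those in which the penalty occurs. And since the scanner captures everything anyway, you lose the main argument for 1.6 µm spacing, which is halving the imaging.

Plan on about one prompt per axon for each twenty images even with complete stacks. Review both sides for traces that cross to another axon or occupy a pale space between sheaths, as those may never prompt you. Export and trace all the sections from both nerves.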